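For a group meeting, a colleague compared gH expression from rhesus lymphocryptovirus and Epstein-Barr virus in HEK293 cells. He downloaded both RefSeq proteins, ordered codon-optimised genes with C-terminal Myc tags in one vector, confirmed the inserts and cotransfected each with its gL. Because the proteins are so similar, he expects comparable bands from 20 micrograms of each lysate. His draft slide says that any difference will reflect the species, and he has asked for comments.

The slide would mistake a probable database error for a species difference. He should expect a much weaker rhesus band. Around residue 614, the RefSeq protein gains a residue and loses a cysteine, apparently through faulty assembly, and it expresses badly despite an intact reading frame. Overall similarity conceals the change, and his insert check only confirms that it was copied.

Before settling on a load, he should align each design with an independently sequenced version and several homologues, reading every mismatch. For rhesus gH, he can use the long-read sequence of the same strain. He should inspect the native DNA at the discrepancy and rebuild the segment as the reads and conservation indicate.

Next, he should express both rhesus versions beside Epstein-Barr gH, each with gL, and blot serial dilutions from equal total protein. Unsaturated bands, normalised to total protein, will show how much that segment costs, for which no established figure exists. Correction may not equalise the species, but he should exclude transfection, partner and solubility problems before calling the remainder biological.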